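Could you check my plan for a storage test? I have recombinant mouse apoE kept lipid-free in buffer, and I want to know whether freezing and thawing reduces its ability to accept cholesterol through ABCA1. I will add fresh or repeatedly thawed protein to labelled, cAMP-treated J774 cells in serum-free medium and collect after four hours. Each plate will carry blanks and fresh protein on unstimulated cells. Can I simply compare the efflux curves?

The usual approach is to read efflux from stimulated cells as mostly ABCA1 activity, and its weakness is that other routes get counted too. That matters greatly with apoB-depleted mouse serum, where mature HDL keeps the total high and ABCA1 may provide only a tenth of it. Your wells contain a lipid-free apolipoprotein and no serum HDL, so that background is absent and you can compare the curves as planned.

1. Run fresh and thawed protein over the same concentration series on the same plate, in triplicate. Include concentrations below saturation, where a loss of potency is easiest to see.
2. Express medium counts as a percentage of medium plus cell counts, then take off the matching blank without acceptor.
3. Confirm from your existing control that cAMP raises efflux to fresh protein severalfold.
4. Fit the curves and compare their plateaus and half-maximal concentrations, repeating with independently handled aliquots on separate days.

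A reproducible shift to the right or a lower plateau would indicate that thawing has reduced acceptor activity.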